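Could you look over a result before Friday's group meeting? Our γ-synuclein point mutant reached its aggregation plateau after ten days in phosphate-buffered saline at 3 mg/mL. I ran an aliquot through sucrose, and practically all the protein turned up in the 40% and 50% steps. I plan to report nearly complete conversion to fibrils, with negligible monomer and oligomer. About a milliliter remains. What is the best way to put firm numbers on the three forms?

Reporting complete conversion now could count a substantial oligomer population as fibril. Dense oligomers can occupy those same two steps, and micrographs cannot divide the mass between the forms. What distinguishes them is that the oligomers resist a short pelleting run in ordinary buffer. Here is what I would do.

**Measure the fibrils first.** Gently resuspend the reaction, keeping it away from the sonicator, and save 400 µL. Centrifuge another 400 µL in its saline, with no sucrose cushion, at 100,000g for 30 minutes. Assay the supernatant and the saved material by HPLC or densitometry. Divide the first concentration by the second to obtain s. Your fibril percentage is 100 × (1 − s), and this is the number that could change your conclusion.

**Then divide up what stayed soluble.** Without delay, layer the supernatant over 10–50% sucrose steps and run it at 113,000g for 4 hours. Include separate gradients of saved reaction, freshly prepared monomer and known fibrils. Quantify each fraction by SDS-PAGE, allowing for its volume and remembering the tube bottom. Find m, the portion of recovered supernatant protein that runs where the monomer standard does. Report 100 × s × m as percent monomer and 100 × s × (1 − m) as percent oligomer. The latter covers both light species at 20–30% sucrose and dense ones at 40–50%.

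**Finally, verify the assignments.** Compare gradient output with input, since the percentages add up regardless of losses. By negative stain, the deepest fraction from the supernatant should lack the fibrils seen in the untreated sample. If it doesn't, prolong the first run and make sure it removes the known fibrils. Call the pellet simply pelletable material if its appearance is ambiguous.

I can't predict your answer. This behavior is documented chiefly for a single variant, and close relatives can differ. Bear in mind that tiny or short-lived oligomers may end up in your monomer figure.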